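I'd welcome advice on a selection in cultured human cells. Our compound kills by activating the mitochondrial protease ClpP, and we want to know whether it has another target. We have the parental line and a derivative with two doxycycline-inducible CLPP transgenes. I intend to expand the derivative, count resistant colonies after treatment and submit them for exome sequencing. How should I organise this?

The usual plan counts on spare copies to keep target mutants sensitive, but that can fail when a drug activates a multisubunit protein. In one engineered Bacillus subtilis strain, two extra clpP copies leave acyldepsipeptide resistance at roughly its single-copy frequency, with one copy altered per clone. Whether human cells behave this way isn't established, so check before expanding.

First, select independent cultures of both lines in parallel, with the derivative induced, using the same multiple of each line's minimum growth-blocking concentration. Similar colony numbers per viable cell mean that the transgenes have failed to mask resistance.

Second, compare ClpP protein with and without doxycycline and compound, and judge dosage during treatment. In the bacterium, the drug induces the native gene so strongly that the additions supply only a minor share.

Third, sequence every endogenous allele, both transgenes and their promoters in clones from each resistance level. Intermediate bacterial resistance occurs in added-copy mutants, so a modest shift is no evidence of another target.

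Budget for the parental frequency, and reserve exomes for clones whose CLPP copies prove intact.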